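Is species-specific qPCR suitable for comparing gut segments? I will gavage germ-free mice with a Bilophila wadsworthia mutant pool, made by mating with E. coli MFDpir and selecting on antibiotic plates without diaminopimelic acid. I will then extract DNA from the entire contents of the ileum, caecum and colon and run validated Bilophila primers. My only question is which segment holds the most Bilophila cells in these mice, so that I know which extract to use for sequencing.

Yes, it is. Mice given such libraries can have E. coli in their stool DNA, and that matters when someone calls them monocolonised or credits Bilophila with a metabolite or host response. You are only asking where Bilophila is most numerous in these particular animals. Your primers do not count E. coli, and the ranking does not require Bilophila to be alone. Use a standard curve, check extraction recovery and inhibition, and scale copies to each segment's total contents. Then sequence the extract from the segment with the highest count.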